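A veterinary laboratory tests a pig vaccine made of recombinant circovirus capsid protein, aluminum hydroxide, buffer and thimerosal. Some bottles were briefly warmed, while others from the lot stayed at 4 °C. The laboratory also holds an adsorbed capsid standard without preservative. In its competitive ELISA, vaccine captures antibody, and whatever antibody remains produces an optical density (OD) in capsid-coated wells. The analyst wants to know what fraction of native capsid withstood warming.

**Question 1. Which material should define 100%, and why?**

The refrigerated bottles should, because they match the warmed ones in every ingredient. Centrifugation pellets the aluminum but leaves thimerosal in solution. In the wells, it can lower the highest OD and alter the curve's steepness, with damage to the coating or antibody the suspected cause. Pale wells normally signify abundant antigen, so the preservative-free standard could exaggerate survival. Taking a ratio of two results read from that standard need not correct a difference in shape.

**Question 2. How does the analyst get from bottles to a percentage?**

She selects coating and antibody concentrations by checkerboard titration, then chooses dilution steps of about 1.5- to 2.2-fold that span the curve. Before constraining anything, she compares the plateaus and slopes of unwarmed material with and without thimerosal.

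Handling warmed and refrigerated vaccine together, she blocks each 1:1 in casein with 0.05% Tween-20 for an hour. She makes identical serial dilutions, adds antibody and rotates them overnight at 4 °C. After spinning at 1,600 × g for three minutes, she assays the supernatants.

She fits the refrigerated series to OD = bottom + (top − bottom)/(1 + (x/EC50)^slope), where x is nominal capsid concentration. Keeping that top, bottom and slope, she fits the warmed series for EC50 alone. Percent remaining equals 100 × refrigerated EC50/warmed EC50, so a doubled EC50 means half remains.

**Question 3. What must she check before trusting it?**

Support comes from short heat exposures of other antigens on aluminum phosphate, so this product needs its own verification. Warmed samples must follow the reference shape, known dilutions must recover at 80–120%, and relative standard deviations must not exceed 20%. She should also establish her quantification limit and test antigen-free placebo dilutions for interference. Because matching hides immediate preservative damage, she should include a preservative-free arm with a separate reference.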